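How can a result replicate and still be fragile? I've been reading about matching neural network layers to auditory brain regions. New listeners give the same best layer, but a new metric gives another, because one metric reweights features and the other doesn't. Repeats can only test what they vary.

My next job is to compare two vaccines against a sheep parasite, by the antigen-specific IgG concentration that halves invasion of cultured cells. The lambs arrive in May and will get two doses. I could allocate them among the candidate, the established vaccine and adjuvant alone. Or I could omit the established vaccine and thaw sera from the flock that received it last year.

With the second option, my reference would be tied to one flock however often I titrated it, as those layer assignments were tied to one metric. Anything unusual about that flock would be credited to, or blamed on, the candidate. And I couldn't uncover it by rescoring the data.

Rabbit cohorts can differ two- to threefold in potency per microgram after identical vaccination, even with their sera assayed together. The evidence is slight and nobody knows why, so I can only suspect it in sheep. I'll take the first option, randomizing the lambs and dosing and bleeding them together. Last year's sera will stay outside the vaccine comparison. I'll check them against their original values for drift and, if those hold, against the fresh established-vaccine group for a flock or lot effect.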